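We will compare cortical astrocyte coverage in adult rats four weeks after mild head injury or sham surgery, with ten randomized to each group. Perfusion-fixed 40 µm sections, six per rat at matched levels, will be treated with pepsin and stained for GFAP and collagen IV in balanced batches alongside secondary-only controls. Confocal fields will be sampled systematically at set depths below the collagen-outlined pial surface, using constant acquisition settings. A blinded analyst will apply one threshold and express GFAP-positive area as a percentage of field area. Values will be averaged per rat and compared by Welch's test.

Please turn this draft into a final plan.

Your draft is sound in treating the rat as the unit of analysis. Ten per group gives about 80% power for a difference of 1.3 standard deviations. If coverage varies between rats by around 20% of the mean, which is my guess, you could detect a relative change of roughly a quarter. Subtler residual gliosis at four weeks might be missed, but extra sections would help little, since six already average out much of the sampling noise.

Pepsin could erode the tissue edge or weaken GFAP staining. However, the collagen IV outline shows whether the true surface is present, and balanced batches spread variation in digestion across both groups. Uneven antibody penetration through 40 µm should likewise affect both alike. Injury-related autofluorescence or secondary binding to leaked rat IgG could favour one group, but your secondary-only controls should expose either.

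Cortical thinning could move fixed depths into different layers. Even 5% thinning, though, displaces a field 1 mm deep by only about 50 µm, which is small beside a typical field 300 µm or more across. I doubt that matters after a mild injury. A single threshold will also count brighter, thicker processes as more area, but that is part of the reactive change this measurement is meant to capture.

The draft can stand as the final plan. Randomize ten rats to each group, perfuse at four weeks, and stain six matched, pepsin-treated sections per rat for GFAP and collagen IV in balanced batches with secondary-only controls. Image at the set depths with constant settings, apply one threshold blind, and compare per-rat means by Welch's test. The result will describe the difference in GFAP-positive coverage at those depths, which is distinct from astrocyte number or total territory.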